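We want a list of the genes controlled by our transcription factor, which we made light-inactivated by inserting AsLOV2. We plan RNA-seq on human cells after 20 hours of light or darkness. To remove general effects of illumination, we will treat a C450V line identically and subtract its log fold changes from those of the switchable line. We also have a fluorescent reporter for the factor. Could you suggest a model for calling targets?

Change the control line before sequencing, because your subtraction assumes that its factor ignores light. Over 20 hours, C450V can keep switching despite lacking the flavin adduct. If a target changes 100-fold in the parent and 20-fold in that control, subtraction leaves only fivefold, and weaker targets may disappear.

Build Q513L (full-length phototropin numbering), which disrupts transmission to the Jα helix. The evidence is limited and not consistent across labs, so qualify it with your reporter first. Expose Q513L, the parent and a line with the insert-free factor to darkness or the exact sequencing light regimen. Calculate (dark − background)/(light − background), using plain cells for background. Proceed only if Q513L gives about one and its output resembles the dark parent's, which rules out a dead factor.

Then sequence at least three biological replicates per line and condition. Fit counts with batch + line + light + line:light, and call candidate targets from the parent-versus-Q513L interaction, controlling the false discovery rate. If Q513L fails, use the insert-free line to estimate general light effects.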